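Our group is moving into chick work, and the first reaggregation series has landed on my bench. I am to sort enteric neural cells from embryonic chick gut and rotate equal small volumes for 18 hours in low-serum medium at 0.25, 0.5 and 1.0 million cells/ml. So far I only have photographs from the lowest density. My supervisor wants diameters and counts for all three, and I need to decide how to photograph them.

It is tempting to assume that crowded cells collide more and build bigger balls, or that growth stops at one set size. Quail cells suggest otherwise: diameter stays fairly level to around 0.5 million cells/ml and then declines. That knowledge comes from one laboratory and may not transfer exactly to chick, so I will use it as my starting expectation and pilot both ends.

Smaller aggregates would also mean many more of them. With negligible division and equal packing, N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), where N is count, C is density, f is the incorporated fraction and d is diameter. If diameter fell by a fifth at equal incorporation, my fourfold input would give about eightfold the count.

I will try 20× phase contrast on the densest culture and keep a separate tally of tiny or loose clusters. Dividing 50 by the sparsest culture's count per field gives my minimum number of sizing fields. For totals I will tile everything, then repeat with fresh preparations.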